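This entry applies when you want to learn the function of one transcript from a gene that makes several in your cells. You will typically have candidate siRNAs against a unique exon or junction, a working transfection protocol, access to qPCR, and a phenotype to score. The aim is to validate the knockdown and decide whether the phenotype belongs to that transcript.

1. Transfect preferably four siRNAs per isoform individually, because two can agree misleadingly. Include a non-targeting control, an independent control transfection for noise, and an all-isoform pool.
2. **Measure every expressed isoform and a shared region for every siRNA.** Unmatched siblings often rise or fall reproducibly, depending on the siRNA, though usually less than the target. Evidence is too limited to predict sizes, so run a pilot.
3. Report target level T and sibling level S as 2^(−ΔΔCt), together with T/S. Assuming an unchanged sibling can misstate the skew.
4. Transfect three times independently, since real shifts recur and exceed control scatter. With two isoforms, check that the shared signal approximates fT + (1 − f)S, where f is the target's baseline share.
5. Retain siRNAs that reduce the target absolutely and relative to siblings. Roughly equal reductions amount to whole-gene knockdown.
6. Compare the phenotype with T, S and T/S. Trust attribution most when it holds across opposite sibling shifts and differs from sibling knockdown, since sibling or off-target effects could otherwise explain it.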